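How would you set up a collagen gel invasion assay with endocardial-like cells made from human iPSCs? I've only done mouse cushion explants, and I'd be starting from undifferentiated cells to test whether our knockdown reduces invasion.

I'd put aggregates of purified endocardial-like cells on collagen I gels, which is closest to your explants and lets you score them similarly. Allow about three weeks per run, and get control cells invading before testing the knockdown.

Follow a published differentiation, such as Mikryukov and colleagues' 2021 protocol, which takes cardiac mesoderm through bFGF and BMP10. Expect to titrate mesoderm induction for your line. Sort CD31-positive cells at around days 9 to 12, and confirm VE-cadherin, NFATC1, NPR3 and NKX2-5. Ideally, use inducible knockdown or siRNA after sorting, so a differentiation defect can't masquerade as reduced invasion.

If you instead use monolayer progenitors (Wnt3a/BMP4, then bFGF/BMP4), specify in E6 with 100 ng/ml VEGF alone and keep uninduced controls in it. Cells specified with added BMP4 and TGFβ1 can stain well at first yet turn mesenchymal unprompted, masking induction. Stability varies between labs, so with either route, check that uninduced cells keep CD31 and nuclear NFATC1 through the assay's endpoint.

Neutralise rat tail collagen on ice at 1.5 mg/ml, add 400 µl per well of a 24-well plate, set for 45 minutes at 37°C and equilibrate in medium overnight. Meanwhile, form aggregates of 1,000 to 2,000 cells in low-attachment round-bottom wells. Let them attach to drained gels for a few hours before adding medium. With no myocardium, you must supply the signal, so start with 10 ng/ml TGFβ2 and 50 to 100 ng/ml BMP2. Reduce VEGF in induced wells and wash out any SB431542, since both oppose EndMT.

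Compare knockdown and non-targeting cells with and without induction, and include induced controls with 10 µM SB431542 to show you can detect inhibition. Fix at about 72 hours, stain with DAPI and phalloidin, and take confocal stacks. Count nuclei more than 20 to 30 µm below the surface, blinded, scoring surface spreading and total cells separately to catch migration or survival effects. Fluorescent beads on the gel help define the surface, which aggregates tend to dimple. Aim for ten aggregates per condition in three differentiations, using differentiation as your n, with two independent knockdown reagents verified at the endpoint.

If controls barely invade, try 1 mg/ml collagen and five days. A confluent monolayer on the gel is better if aggregates won't attach, while embedded spheroids are easier to measure without a confocal.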